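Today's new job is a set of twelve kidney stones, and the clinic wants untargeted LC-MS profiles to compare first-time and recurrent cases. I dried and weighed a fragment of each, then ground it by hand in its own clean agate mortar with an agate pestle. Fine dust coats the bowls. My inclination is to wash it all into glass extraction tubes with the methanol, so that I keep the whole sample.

Would rinsing bring along anything from the grinding vessel? It would if steel beads had been battering a plastic tube, since methanol pulls signal-suppressing contaminants out of the scratches. Then I would move the powder dry and weigh what arrived. But these stones were ground between agate surfaces, which have no plastic to give up. I will rinse each bowl as intended, bring the extracts to equal volume, and divide intensities by the original fragment mass. A rinse of a clean, empty mortar will go through the procedure as my routine blank.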